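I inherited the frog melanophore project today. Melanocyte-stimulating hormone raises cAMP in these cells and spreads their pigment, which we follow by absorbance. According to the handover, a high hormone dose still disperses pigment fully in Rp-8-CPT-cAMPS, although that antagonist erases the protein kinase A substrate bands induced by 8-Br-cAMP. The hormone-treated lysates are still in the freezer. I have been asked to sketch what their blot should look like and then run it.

My sketch should show the hormone bands weakened by antagonist but still above basal. Full dispersion only tells me that enough kinase remains active to move pigment. The lysate reports many other substrates, which need not share that safety margin. I'll compare hormone and analog at similar uninhibited intensities, subtract the matching basal signals, and take one minus the ratio of inhibited to uninhibited increases. I'm borrowing this expectation from sparse work in vascular muscle, so I'll also titrate hormone against both pigment and bands to learn how much reserve each has.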